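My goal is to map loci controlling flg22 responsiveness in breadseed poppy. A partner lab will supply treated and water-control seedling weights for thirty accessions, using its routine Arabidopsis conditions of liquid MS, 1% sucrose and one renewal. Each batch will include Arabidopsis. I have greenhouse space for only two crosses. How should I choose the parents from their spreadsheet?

The natural first move is to cross the most inhibited accessions with the least inhibited. With these data, you could spend generations on parents that both respond normally. Most responsive poppy cultivars show no clear inhibition in renewed sucrose medium, and an occasional one responds inconsistently, so the spreadsheet's extremes may not reflect a real difference in responsiveness. Successful Arabidopsis controls establish only that the peptide works.

Ask your partner to omit both the treatment sucrose and the renewal. Their separate effects are unresolved, but the combined change reliably exposes the response. Any negatives or accession differences scored the routine way need retesting as follows.

1. Grow each accession for 2–5 days at 23–25 °C under 16-hour days, on solid MS with vitamins and 1% sucrose.
2. Move seedlings into 24-well plates with 500 µL per well of sucrose-free liquid MS with vitamins, containing 5 µM flg22 or water.
3. Keep them in the original liquid for 5–7 days, then weigh at least eight per accession and treatment.
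4. Divide each accession's mean treated weight by its own mean water weight. Expect a ratio near 0.75 for responders. That is milder than in Arabidopsis, so do not import an Arabidopsis threshold.
5. Repeat independently to see which differences persist.
6. Check accessions that still show no inhibition for a reactive oxygen burst, with peptide known to be active. Use luminol on adult leaf discs or Amplex Red on seedling roots.

Do not confirm a negative by callose staining or by luminol on whole sucrose-grown seedlings. Both miss responsive poppy and could reinforce the wrong choice. An accession that gives a burst perceives flg22, whatever its weight does.

Cross a consistent responder with an accession that fails both the revised growth assay and the burst test. If none fails both, hold off on crosses meant to map insensitivity.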